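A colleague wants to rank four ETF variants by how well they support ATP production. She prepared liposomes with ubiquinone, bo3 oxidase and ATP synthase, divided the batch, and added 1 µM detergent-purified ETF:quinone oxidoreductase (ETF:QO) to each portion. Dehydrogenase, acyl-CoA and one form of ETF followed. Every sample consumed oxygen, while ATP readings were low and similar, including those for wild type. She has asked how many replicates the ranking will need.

Remake the vesicles with ETF:QO incorporated alongside the other two membrane enzymes before collecting any replicates. Late addition can compromise ATP synthesis at around 0.5 µM or more, probably through proton leakage. Electrons still reach oxygen, so good and poor ETF variants could all respire yet give background ATP. Replication cannot recover that lost signal.

For 4 mg of liposomes in 400 µL, use 0.5% cholate for 10 minutes on ice. Follow with 200 µg ATP synthase, 35 µg bo3 oxidase and 120 µg ETF:QO in sequence. Incubate in 500 µL at 4 °C for 15 minutes, and only then desalt and collect the vesicles.

Because the damaging concentration varies, she should verify coupling herself by comparing batches with and without ETF:QO, using NADH and NDH-2. Unlike ETF:QO, NDH-2 works when added afterwards at 1 µM. She can then test every variant on one batch with 5 mM acyl-CoA and paired gramicidin controls. Once wild type gives clear gramicidin-sensitive ATP, the scatter in that signal can set the replicate number.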